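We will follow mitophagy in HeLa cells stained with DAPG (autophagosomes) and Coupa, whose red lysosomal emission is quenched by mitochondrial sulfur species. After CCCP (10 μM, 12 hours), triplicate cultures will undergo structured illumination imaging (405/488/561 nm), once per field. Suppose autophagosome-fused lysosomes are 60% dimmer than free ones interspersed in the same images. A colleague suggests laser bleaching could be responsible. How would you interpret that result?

For bleaching to explain this, it would have to affect fused lysosomes much more than free ones. Structured illumination takes multiple raw frames, and the 405 and 488 nm exposures could bleach some dye before the red channel is recorded. But your two populations are interspersed in the same images and imaged once, so they receive essentially the same dose, and a shared fractional loss cancels. Even if free lysosomes lost 20%, fused ones would have to lose 68% to produce your result. Their different contents could alter photostability somewhat, but a roughly fivefold difference in bleaching rate is unlikely. Comparing the first and last raw red frames would reveal it.

Size doesn't cancel so automatically. Fusion spreads lysosomal dye through a larger compartment, and a 2.5-fold dilution could lower mean brightness by 60% without any chemistry. That is feasible for these organelles, so measure background-subtracted red intensity integrated over each whole organelle, which dilution alone would conserve. CCCP can also disturb lysosomal pH, but both populations share that treatment, so only an additional fusion-specific difference would affect the comparison.

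I would interpret the result as a real, fusion-associated reduction in red signal that bleaching is very unlikely to explain. Provided it holds for integrated intensity, quenching by sulfur species delivered with mitochondrial cargo is the likeliest reading. Describe it as consistent with mitophagy, since DAPG identifies autophagic compartments without identifying their cargo.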